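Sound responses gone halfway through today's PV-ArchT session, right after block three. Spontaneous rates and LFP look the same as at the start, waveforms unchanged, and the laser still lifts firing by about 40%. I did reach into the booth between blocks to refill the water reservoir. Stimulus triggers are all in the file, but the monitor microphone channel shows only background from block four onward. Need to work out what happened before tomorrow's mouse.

You most likely knocked the speaker cable or its power loose while refilling the water. The microphone lost the sound when the neurons did, and your other checks show that the recording was healthy. Triggers only show that a stimulus was requested.

Loop a tone, watch the microphone channel and check in this order:

1. Inspect the connections near the reservoir, then wiggle and reseat each one. Replace any lead that cuts in and out.
2. Check the amplifier's power, mute and gain, in case you bumped them. Power-cycle it, since a brief short can trip its protection.
3. Look for spilled water on the speaker or connectors. If you find any, switch off and dry or replace the part.
4. If it's still silent, use a scope. No signal from the sound card means a software or device problem, so restart and check the output settings. Signal entering but not leaving the amplifier implicates the amplifier, and signal at the speaker terminals means a dead speaker.

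Recalibrate at the ear position afterward, especially if you swap in a spare. Secure the cables, move the reservoir within easy reach, and play a test sound whenever you've been in the booth.

Blocks one to three should be usable. Exclude the rest from sound analyses, but keep them for laser effects on spontaneous firing.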